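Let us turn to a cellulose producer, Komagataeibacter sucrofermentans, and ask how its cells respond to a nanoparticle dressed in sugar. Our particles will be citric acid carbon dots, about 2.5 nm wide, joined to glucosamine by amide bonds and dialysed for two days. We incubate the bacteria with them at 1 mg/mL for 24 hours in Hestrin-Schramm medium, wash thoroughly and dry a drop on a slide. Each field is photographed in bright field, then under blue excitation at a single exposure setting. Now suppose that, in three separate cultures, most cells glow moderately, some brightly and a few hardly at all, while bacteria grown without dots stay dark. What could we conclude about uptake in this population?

What stands out is the spread in brightness at a single exposure setting. Since the cells were washed, we might wonder whether some simply lost more dots than others through uneven rinsing. For that to produce the pattern, cells from the same tube would have to experience substantially different washes. Yet each resuspension mixes them through the same liquid, and thorough washing dilutes free dots by orders of magnitude for all of them. An occasional clump might shelter some dots, but that would give a local bright patch, and would hardly explain graded labelling throughout the population. A poorly washed tube would shift a whole sample, whereas we see the same spread within each of three cultures. Uneven washing is therefore an unlikely explanation, and we can read the differences as differences in how much the cells acquire and retain.

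The dark untreated bacteria tell us that the signal comes from the dot preparation, and the fixed exposure lets us compare cells roughly by brightness. Bright field also reveals the cells that barely glow, so we are not judging the population by its labelled members alone.

We can conclude that uptake, in the sense of dots retained in or on the cells, is widespread but uneven. After 24 hours, most bacteria carry a moderate amount, some carry considerably more and a few carry very little, and this pattern is reproducible between cultures.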